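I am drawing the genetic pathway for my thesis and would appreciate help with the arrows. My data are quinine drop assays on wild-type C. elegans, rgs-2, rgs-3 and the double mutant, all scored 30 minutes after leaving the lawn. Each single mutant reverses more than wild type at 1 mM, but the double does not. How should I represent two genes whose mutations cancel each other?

Pathways are usually drawn from one matched comparison, but here that can mistake a delay for suppression. The singles switch from defective to hypersensitive by about 30 minutes off food, while the double needs roughly 45 to 60. Before drawing arrows, assay all four strains at 10, 30, 45 and 60 minutes, using fresh worms with buffer, 1 mM and 10 mM quinine. Subtract the corresponding wild-type fraction at every point. These timings are provisional, so continue if responses are still rising. If the double becomes hypersensitive later, drop the cancellation model.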